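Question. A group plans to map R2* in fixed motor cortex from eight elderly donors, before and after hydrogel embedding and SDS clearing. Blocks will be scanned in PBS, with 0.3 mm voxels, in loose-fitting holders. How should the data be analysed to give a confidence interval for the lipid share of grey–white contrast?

Model answer. The estimate assumes a selective removal. Whenever a treatment disturbs something besides its target, the target's importance can be inflated. Replacing one phosphorylated serine in phospholipase D1 with alanine reportedly abolishes even resting activity, for reasons unknown, exaggerating what phosphorylation does.

Clearing likewise does more than extract lipid: it enlarges tissue up to threefold in volume. Dilution probably removes additional contrast, so the interval would surround an overestimate.

Vanished contrast is therefore not all demonstrably lipid contrast. Add a scan after equilibration in 47.5% 2,2′-thiodiethanol, checking that volume has returned to baseline, since some contrast may return with it. Calculate 1 − (contrast after/contrast before) for each donor and give an interval for each medium, noting that solvent effects and iron loss prevent a pure lipid estimate.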